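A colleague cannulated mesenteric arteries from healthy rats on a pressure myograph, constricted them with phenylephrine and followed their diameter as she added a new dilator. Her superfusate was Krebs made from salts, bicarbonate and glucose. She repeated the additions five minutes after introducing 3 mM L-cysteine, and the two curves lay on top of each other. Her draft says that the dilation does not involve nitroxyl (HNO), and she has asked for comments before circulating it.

The draft should call this result inconclusive and give the buffer recipe. Her Krebs has no metal chelator, and in such buffer 3 mM cysteine can fail to inhibit even Angeli's salt, a known HNO donor, in healthy rat mesenteric arteries. Adding cysteine just minutes earlier does not prevent this, whereas EDTA restores the inhibition. Trace copper may oxidise HNO to nitric oxide (NO), which cysteine does not block, although that explanation is unproven. Measuring diameter instead of tension leaves the buffer problem in place.

She should repeat the work with EDTA in all her Krebs, starting at 26 µM. Alongside her dilator she should run Angeli's salt, recording full curves for each with and without 3 mM cysteine added five minutes earlier. The evidence for EDTA rests on one donor in one vessel type, so this control must confirm that the amount suits her rig. Any disease group needs its own control, since cysteine can work in diabetic vessels while failing in healthy ones in identical buffer.

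To look for NO, she should give 100 µM hydroxocobalamin 15 minutes ahead, expecting about a four- to eightfold shift for the NO donor DEA/NO. A lack of effect on her dilator would not validate the cysteine test. ODQ cannot help, because it reduces responses to both species.

She should subtract pEC50 with scavenger from control pEC50 to obtain ΔpEC50, and take 10^ΔpEC50 as the fold shift. Both ΔpEC50 and the change in maximal dilation need confidence intervals, because either a rightward shift or a lower maximum is inhibition.

Inhibition of both agents would support HNO without proving it, as cysteine can also inhibit sulfide donors. Inhibition of Angeli's salt alone would argue against extracellular HNO. If neither is inhibited, her assay has failed.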